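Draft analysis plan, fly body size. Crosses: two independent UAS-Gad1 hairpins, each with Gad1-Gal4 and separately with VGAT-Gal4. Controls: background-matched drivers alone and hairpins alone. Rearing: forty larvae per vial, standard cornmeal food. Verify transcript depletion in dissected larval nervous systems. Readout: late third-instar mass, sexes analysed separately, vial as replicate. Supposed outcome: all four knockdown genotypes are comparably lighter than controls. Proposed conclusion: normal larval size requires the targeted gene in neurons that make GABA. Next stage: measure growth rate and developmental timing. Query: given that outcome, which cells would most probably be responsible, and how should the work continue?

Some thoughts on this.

Reading a knockdown as evidence about a cell type only works if the hairpin hits the intended gene and the driver acts where its name suggests. Two independent hairpins make a shared off-target effect unlikely, and depletion will be checked directly. Insertion effects and hairpin leak are covered by the matched controls, while fixed density and separate sexes remove the obvious sources of spurious mass differences.

The drivers deserve more thought, because Gal4 lines can express in gut, fat body or ring gland, any of which could alter growth. Depletion in dissected nervous systems wouldn't exclude that. But the responsible tissue would have to express both drivers, built from different genes, and also need Gad1. With comparable effects in all four genotypes, their intended overlap is much the simpler explanation. Could it be glia or motor neurons? Glia take up and break down GABA, and larval body wall motor neurons use glutamate, so I have no good reason to expect both drivers to converge on either.

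Is lighter a strange direction? GABA can inhibit the insulin-producing cells, so losing it might favour growth. However, widespread loss of inhibition could easily disturb feeding and movement, so reduced mass doesn't require another cell type. It also needn't imply a dedicated growth circuit. The larvae might grow slowly, stop growing early or simply be developmentally younger when weighed, and the proposed next stage addresses those alternatives.

Given that outcome, I am fairly confident that the responsible cells would be GABAergic neurons of the larval brain and ventral nerve cord, although these crosses cannot identify a subset. I would keep the conclusion and proceed with growth rate and developmental timing as planned.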